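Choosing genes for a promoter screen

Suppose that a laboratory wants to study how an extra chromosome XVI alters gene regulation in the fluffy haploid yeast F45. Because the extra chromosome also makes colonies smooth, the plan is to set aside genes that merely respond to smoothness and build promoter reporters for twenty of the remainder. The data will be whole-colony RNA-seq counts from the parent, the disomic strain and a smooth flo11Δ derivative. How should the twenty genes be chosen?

The shortlist depends most on which strain represents smoothness, so add cis3Δ before collecting RNA. Deleting either CIS3 or FLO11 makes F45 smooth, but cis3Δ changes expression little. The flo11Δ strain changes it much more and reproduces most of the disome's strongest responses. Discarding everything shared with flo11Δ would remove good candidates whose changes smoothness is not enough to cause.

1. Construct two independent isolates of each deletion in F45.
2. Grow them with the parent and disome for four days on YPD plates containing 2% glucose. Confirm that the deletions are smooth.
3. Sequence replicate whole-colony RNA samples. Leave chromosome XVI out of normalization, and halve the disome's values for genes on that chromosome as a workable dosage correction.
4. Calculate fold changes against the parent from the same batch.
5. Take the disome's strongest responders and compare the sizes of their changes across strains. Genome-wide correlation is a poor guide, since both deletions match the disome about equally modestly.
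6. Set aside genes that move by a similar amount and in the same direction in all the smooth strains. These are candidate effects of smoothness.
7. Retain the rest, marking those shared only with flo11Δ as reproduced by FLO11 deletion.

The retained genes are not necessarily independent of all colony structure. Both deletions keep irregular edges, and the reason their expression differs is unsettled. Losing Flo11 might feed back on morphology signaling. Lost adhesion might instead alter cell packing and access to nutrients and oxygen, in which case cis3Δ could understate the contribution of internal architecture.

Describe the shortlist as changes that visible smoothness does not account for, and build reporters for its twenty strongest reproducible responders.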